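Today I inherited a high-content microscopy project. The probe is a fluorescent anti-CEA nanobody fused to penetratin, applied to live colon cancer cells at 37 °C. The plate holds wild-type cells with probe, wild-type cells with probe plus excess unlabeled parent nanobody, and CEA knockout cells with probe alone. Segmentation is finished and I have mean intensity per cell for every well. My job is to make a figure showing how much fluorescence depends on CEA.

A quick figure would credit CEA with everything the competitor removes, although parent nanobody may also reduce a penetratin probe's binding to cells without CEA. I could not even label it "at least this much."

I am missing knockout wells with competitor. I will repeat all four conditions with identical incubation and exposure, then subtract the knockout's competitor-induced intensity loss from the wild type's, propagating all four errors. The correction is unvalidated and its basis is slim, so those wells are also my check. If they do not dim, plain subtraction stands.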